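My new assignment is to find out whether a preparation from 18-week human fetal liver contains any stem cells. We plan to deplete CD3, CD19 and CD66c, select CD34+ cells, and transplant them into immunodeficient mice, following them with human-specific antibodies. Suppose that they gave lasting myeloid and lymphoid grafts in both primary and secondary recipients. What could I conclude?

The obvious worry is mistaking mouse blood for graft, but the human-specific antibodies cover that.

I pause longer over using a postnatal lineage marker before birth, since labels taken into new territory can catch unintended cells. A "neuronal" promoter can light up hair cells in gerbil ears, perhaps owing to high local dose. And CD66c, like CD33, is widespread on fetal liver CD34+ cells at this age, so our depletion may well discard stem cells.

Could that change my answer? It would matter if I were estimating the liver's total supply, or explaining a failed graft. But I am asked only whether this preparation contains any, and losing some cannot create self-renewing cells among the remainder. I'll proceed as planned and, given that result, conclude that the preparation contains functional stem cells.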